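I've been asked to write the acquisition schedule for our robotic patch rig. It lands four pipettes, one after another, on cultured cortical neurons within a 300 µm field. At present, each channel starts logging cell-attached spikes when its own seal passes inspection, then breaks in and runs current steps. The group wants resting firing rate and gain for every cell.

Can I treat these channels independently? No, because each landing mechanically sets off a calcium wave that can leave already patched neighbors overexcitable for minutes. I can't use input resistance as a readiness test, since it stays flat, and even bath solution in the tips wouldn't stop the wave. I need one shared timer, reset by every approach and seal. All measurements, cell-attached logging included, will unlock at ten minutes, with five as the lowest permitted setting. Recovery after four landings is uncertain, so I'll verify that minute-by-minute rates have settled.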